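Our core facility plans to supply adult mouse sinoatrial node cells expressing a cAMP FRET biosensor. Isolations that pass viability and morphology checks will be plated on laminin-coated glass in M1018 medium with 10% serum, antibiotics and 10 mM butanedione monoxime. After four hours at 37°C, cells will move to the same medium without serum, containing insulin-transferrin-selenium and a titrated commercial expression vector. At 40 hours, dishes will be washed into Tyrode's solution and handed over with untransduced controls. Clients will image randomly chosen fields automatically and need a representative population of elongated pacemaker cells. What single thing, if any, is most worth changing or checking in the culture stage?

The requirement is that cells remain elongated and representative at 40 hours. Checks at isolation cannot guarantee this, and automated imaging cannot compensate by seeking out the best survivors. A mouse node yields relatively few pacemaker cells, so rounding of even half would leave sparse fields and a potentially selected population.

Four hours in serum is short beside the days over which serum drives dedifferentiation, and its withdrawal limits fibroblasts to little expansion before handover. Laminin and insulin-transferrin-selenium are conventional supports. The vector is titrated, about 36 hours is reasonable for expression if it is adenoviral, and untransduced dishes will expose vector toxicity. Those controls cannot isolate harm from the medium, however, because they share it.

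That leaves butanedione monoxime, present at 10 mM for the entire culture. Some contraction inhibitor is useful, since cells beating several times a second would otherwise contract hundreds of thousands of times. But this is a weak, unselective myosin inhibitor that also affects calcium currents, other channels and metabolism at millimolar concentrations. Its acute effects largely wash out within minutes in Tyrode's solution, whereas rounding or cell loss accumulated over 40 hours will not reverse.

Blebbistatin suppresses contraction far more selectively at roughly a thousandth of the concentration. It also appears to preserve elongated adult mouse myocytes better in culture, although for sinoatrial cells this rests on recollection and the size of the benefit is uncertain, with results differing between labs. Its fluorescence and blue-light phototoxicity could interfere with FRET imaging, but can be limited by handling and washout.

The main avoidable risk is therefore loss of elongated cells during prolonged culture in butanedione monoxime. The change most worth making is to replace it in both media with about 5 to 10 µM blebbistatin, protected from light and washed out thoroughly before handover. One split isolation, scored for elongated cells in random fields at 40 hours, should confirm the benefit before supply begins.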